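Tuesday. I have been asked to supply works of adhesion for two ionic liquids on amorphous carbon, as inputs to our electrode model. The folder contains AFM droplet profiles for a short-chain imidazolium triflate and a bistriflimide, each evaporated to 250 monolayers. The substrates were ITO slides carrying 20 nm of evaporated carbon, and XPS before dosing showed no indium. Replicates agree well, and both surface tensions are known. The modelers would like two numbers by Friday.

The arithmetic is just W = γ(1 + cos θ), with γ the surface tension, but θ has to belong to carbon. These liquids can displace or lift evaporated carbon. I should expect a coating like ours to be open by roughly 200 monolayers, and perhaps by 100 with the triflate. The XPS predates the liquid, and every replicate could share the damage.

First I will examine the dosed slides by SEM at 20,000–100,000×, looking between droplets and inside pinholes for ITO grains, retracted carbon, and tiny droplets among large ones. AFM steps near 20 nm would support damage. So would returning indium in XPS, although liquid can hide that signal, so its absence clears nothing.

If I have only damaged slides, I can provide apparent angles on an altered surface, and adhesion must wait. Exposed ITO would probably raise θ and lower W. The size of that bias is unknown, so I cannot correct for it.

Next I will request 25, 50, 100, 150, and 200 monolayers of each liquid. One monolayer is h = [M/(N_A ρ)]^(1/3), from molar mass, Avogadro's constant, and density, or about 0.7–0.8 nm. Separate bare ITO slides will be dosed alongside, with undosed references kept for both surfaces. The evidence for the dose limits is mostly qualitative imaging, so my own images must set ours.

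Then I will choose a common dose that the carbon survives with both liquids, trying 50 first. I will exclude damaged patches and coating edges, where liquid can creep underneath, and compare roughness. I also need to read the whole series, because a continuous film followed by droplets suggests that they rest on a wetting layer, which the modelers must be told.

Only then will I calculate W. Friday's delivery may be a status report.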